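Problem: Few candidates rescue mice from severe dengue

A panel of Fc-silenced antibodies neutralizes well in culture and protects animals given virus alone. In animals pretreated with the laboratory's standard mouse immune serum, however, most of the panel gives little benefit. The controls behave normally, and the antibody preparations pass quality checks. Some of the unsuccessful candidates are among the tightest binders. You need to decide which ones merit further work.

The usual response is to discard the failures and favor strong neutralizers, but this lets the serum's species make the selection. Protection probably depends partly on outcompeting enhancing antibodies, and those differ between mice and people. A candidate can fail against mouse serum and protect against human serum. Neutralization and avidity help only within an epitope class, while virus-only challenge barely separates candidates.

**Remedy**

1. Change the enhancer, which matters most. Collect sera from several people convalescing from a primary infection with a serotype other than your challenge serotype. Do not pool them.
2. Find the dilution at which each serum enhances most on FcγRIIA-bearing K562 cells.
3. Hold virus with that dilution for 30–45 minutes. Add a twofold series of candidate starting at 2,000 ng/mL, wait about as long again, and add cells. Run flow cytometry after 48 hours.
4. Compute relative infection = percentage infected with serum and candidate ÷ percentage infected with serum only. Less than roughly 0.5 at 1,000 ng/mL suggests protection against that serum.
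5. Establish each serum's dose in a mouse pilot. You may need several times the volume used for mouse serum.
6. Inject serum a day before sublethal challenge and treat a day after challenge. Test every candidate, a known protective antibody, and a nonbinding Fc-silenced control with each serum. Include a nonimmune human serum group.
7. Discard candidates on these animal results, preferably from two or more donors. Reserve mouse serum for tougher, secondary ranking.

**Verification**

The positive-control and nonimmune groups should survive, and enhanced mice given nonbinding antibody should reach humane endpoints. The cutoff rests on little data, so never eliminate on it alone, and adjust it if it disagrees with survival.

**Cautions**

Survival evidence with human serum is sparse, and serotype or volume could explain part of the difference. Neither model is proven to predict patient outcomes. Passive transfer resembles infant disease and may not represent secondary infection.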